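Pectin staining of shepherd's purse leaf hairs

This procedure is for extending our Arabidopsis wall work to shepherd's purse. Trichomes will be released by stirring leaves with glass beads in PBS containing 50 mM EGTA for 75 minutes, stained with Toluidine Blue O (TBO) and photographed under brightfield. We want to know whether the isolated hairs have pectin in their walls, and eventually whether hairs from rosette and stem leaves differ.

How quickly an isolated trichome colors in TBO can depend on how it left the leaf. In six-week-old Arabidopsis Col-0, most vortexed trichomes are pinkish purple after 5 minutes, whereas most stirred ones are still pale. After about an hour, both are colored. This rests on appearance under the microscope, without measurements, and the timing has not been worked out for shepherd's purse, so set it as follows.

1. Divide one stirred preparation in two, and vortex one half with beads for 3 × 30 seconds. Using one preparation leaves handling as the only difference.
2. Stain aliquots of each half in TBO for 5 and 60 minutes. The hour-long stain matters most, because the short one alone could make walls that contain pectin look empty.
3. Compare the halves. Earlier color in the vortexed half shows that handling affects staining and that stainable material survived stirring, although it does not tell you how vortexing acts.
4. Stain a separate aliquot with Ruthenium Red, which turns Col-0 trichomes evenly red after either release method. Red walls show that pectin is present, but a partial loss could go unnoticed.
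5. Before comparing rosette and stem hairs, try 5, 30, 60 and 120 minutes in TBO, and choose a time at which both groups have stopped darkening. This is meant to keep staining speed from being mistaken for pectin content. It is not known to make intensities comparable, so treat any difference as provisional.

If both halves are colored at 5 minutes, adopt the short stain. If neither is colored at 60 minutes, test the dye and consult the Ruthenium Red aliquot before calling pectin absent. If the stirred half colors only at 60 minutes, make an hour the standard for this material.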